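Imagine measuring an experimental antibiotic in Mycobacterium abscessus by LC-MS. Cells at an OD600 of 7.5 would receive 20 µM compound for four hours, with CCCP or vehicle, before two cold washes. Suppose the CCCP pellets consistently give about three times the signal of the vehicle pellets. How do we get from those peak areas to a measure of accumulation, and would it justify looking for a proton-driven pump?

A pellet's peak area reflects both the amount of drug in the collected cells and the instrument's response to it. Comparing accumulation therefore means accounting for that response, the drug supplied and the quantity of cells.

First, divide each drug peak by its internal-standard peak to correct for analytical variation. Call the normalized pellet signal P and the normalized initial medium signal M.

Second, assume that detection is linear, that sampled volumes are equal and that optical density tracks the biomass collected. P / OD then measures drug per unit of biomass. Expressing this relative to the supply gives A = P / (M × OD).

Third, calculate R = A(CCCP) / A(vehicle) for each split culture. Shared scale factors cancel. Average log R across biological replicates and calculate its confidence interval. With equal inputs and densities, the supposed readings give an R of about three.

Fourth, connect R to a mechanism. This step assumes a simple steady-state model in which drug enters at a rate k × C(out) and leaves at a rate (k + e) × C(in), where k describes passive exchange and e describes proton-driven export. Equating the rates gives C(in) / C(out) = k / (k + e). If CCCP lowers e to e′ while leaving k unchanged, then R = (k + e) / (k + e′). Reduced export thus predicts an R above one.

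Fifth, consider which reading we have. An R near one would be ambiguous, since it says only that CCCP changed little. Linezolid in M. abscessus can behave that way at a dose that raises ethidium, even though an MmpL protein limits its accumulation. In our case, however, the antibiotic itself rises clearly under the actual assay conditions. There is no negative to explain and no need for a matched ethidium check.

The ratio does not identify a protein or prove direct transport, but it supports the usual inference. We should report that CCCP increases accumulation and go on to look for the proton-driven pump.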